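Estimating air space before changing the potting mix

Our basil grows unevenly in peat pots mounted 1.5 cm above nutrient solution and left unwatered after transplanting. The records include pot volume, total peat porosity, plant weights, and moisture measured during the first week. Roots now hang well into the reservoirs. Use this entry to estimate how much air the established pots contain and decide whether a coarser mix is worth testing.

1. Sort pots in place by bundled, separate or unconnected roots. Even three joined roots can wick initially dry peat to over 70% water by volume, making first-week readings misleading.
2. Oven-dry samples of each class now, because that figure is provisional. Percent water is 100 × grams lost / pot volume in cubic centimetres.
3. Subtract this from percent porosity to obtain air space for each class, since pooling hides poorly aerated pots.
4. Consider testing a coarser mix if the wettest class has little air and lighter plants, remembering that compaction could also explain poor growth.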